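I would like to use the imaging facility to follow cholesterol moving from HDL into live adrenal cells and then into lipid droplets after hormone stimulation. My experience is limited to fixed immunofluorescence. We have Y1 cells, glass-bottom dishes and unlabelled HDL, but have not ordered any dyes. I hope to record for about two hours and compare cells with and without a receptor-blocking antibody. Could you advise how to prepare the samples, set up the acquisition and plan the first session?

I would use HDL carrying BODIPY cholesteryl ester, with a far-red droplet stain such as LipidTOX Deep Red, on a confocal with environmental control. The ester reports selective uptake better than free BODIPY-cholesterol, which exchanges without receptors. Check that the dye is on the sterol, since fatty acid labels stop tracking cholesterol after hydrolysis. 22-NBD-cholesterol labels droplets well, but can bypass HDL and so could hide your antibody's effect. This varies between labs and cells, so if you try it, first check that SR-BI knockdown lowers its uptake.

1. Label the HDL ahead of time and remove unincorporated probe, or buy it labelled for the pilot.
2. Seed Y1 cells on coated dishes two days earlier, aiming for 60% confluence. Use lipoprotein-deficient serum overnight.
3. Preincubate with SR-BI blocking antibody or matched IgG, both azide-free, for 30 to 60 minutes alongside the droplet stain. Keep them present throughout.
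4. Image at 37°C in phenol red-free medium, with CO2 or HEPES. Record a baseline, then add 20 to 50 µg/mL HDL protein and 10 nM ACTH.
5. Use a 60x objective, focus lock and low laser power, taking short stacks of five fields every three to five minutes.

Book four hours initially for unlabelled and single-colour controls and one time course. Later, compare antibodies with and without ACTH at identical settings, measuring green intensity within droplets.

ACTH rounds Y1 cells and mobilises droplets, so leave room in the stack. If droplet labelling is weak, prestimulate overnight to raise SR-BI before adding HDL.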